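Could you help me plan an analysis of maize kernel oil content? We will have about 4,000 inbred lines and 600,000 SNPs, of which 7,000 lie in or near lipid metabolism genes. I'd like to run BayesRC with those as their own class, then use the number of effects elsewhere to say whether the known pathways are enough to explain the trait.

Build a reference for that number before interpreting it. In cattle simulations, BayesRC can scatter hundreds or thousands of very small effects beyond an annotation that misses nothing. You need to learn how large that contribution is in your maize panel.

First, fit oil content and save the average count in each mixture component for both classes. Estimate heritability for the phenotypes you actually analyse, such as line means.

Second, pick causal SNPs exclusively from your 7,000, assign effects, and calculate a genetic value for each of the 4,000 lines. Add enough noise to reach that heritability. Make several such traits, spanning the numbers and sizes of effects you consider realistic.

Third, analyse them with the same classes, priors and chain length. Do likewise for traits with steadily more causal SNPs away from lipid genes, and record all the setups that reproduce the oil counts.

If oil content gives many more outside effects than the lipid-only traits, follow up the surplus as possible signal from other pathways. If it sits among them, write that these counts cannot decide whether the known pathways suffice.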